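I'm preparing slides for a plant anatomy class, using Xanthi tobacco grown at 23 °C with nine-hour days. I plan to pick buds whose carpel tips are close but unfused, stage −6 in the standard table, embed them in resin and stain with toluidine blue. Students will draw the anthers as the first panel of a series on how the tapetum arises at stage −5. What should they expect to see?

You are choosing buds by one organ and asking students to draw another. That works only if the feature you choose by changes as quickly as the one you care about. A slow feature keeps the same description while its neighbours pass through several steps, even though a table prints it in a single row.

Here the slow feature is carpel closure, and in tobacco it is known to outlast the start of tapetum formation. With tips nearly meeting, at a pistil length near 0.9 mm, your students should see distinct sporogenous cells and an inner tapetum, with no outer tapetum yet. Their first panel would already contain the tissue whose origin it was meant to precede.

Unfused carpels cannot identify an anther stage, because under your conditions the inner tapetum appears about two days before the tips fuse. It is evident by the time the pistil is about 0.6 mm long. For the first panel, try smaller buds whose carpels are just beginning to arch, and check that the layer really is absent. Then embed a range up to a little beyond 1.3 mm. In each bud, measure the pistil in sections and score carpels, inner tapetum and outer tapetum separately. Order the slides by pistil length, and label each with what its own anthers show.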